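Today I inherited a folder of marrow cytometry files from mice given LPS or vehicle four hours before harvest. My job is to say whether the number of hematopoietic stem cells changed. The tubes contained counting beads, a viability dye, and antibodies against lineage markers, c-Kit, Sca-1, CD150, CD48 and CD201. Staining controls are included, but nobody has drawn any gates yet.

I am tempted to swap inflammation-sensitive Sca-1 for CD201, but CD201 drops steeply on stem cells by this hour, and I would mistake dimmer cells for missing ones. I will count live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells identically in both groups, then report CD201 within that population as its own outcome. The total should hold while the CD201⁺ share falls. That stability has only slim support, for C57BL/6 mice four hours after 35 μg intraperitoneally, so I will request a pilot time course if our conditions differ.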